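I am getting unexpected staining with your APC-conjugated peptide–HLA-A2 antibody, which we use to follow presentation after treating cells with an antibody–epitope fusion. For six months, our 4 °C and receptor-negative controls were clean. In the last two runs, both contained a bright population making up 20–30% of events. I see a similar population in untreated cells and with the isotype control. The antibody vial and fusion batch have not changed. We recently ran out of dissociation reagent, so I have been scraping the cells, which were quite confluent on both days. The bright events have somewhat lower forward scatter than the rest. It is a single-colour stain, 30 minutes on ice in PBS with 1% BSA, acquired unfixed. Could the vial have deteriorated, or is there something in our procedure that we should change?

The bright events are most likely dead or damaged cells from scraping confluent cultures. These have lower forward scatter and take up antibody nonspecifically. Since the isotype stains them too, vial deterioration is unlikely.

Harvest at 70–80% confluence with your original reagent, or use 2–5 mM EDTA in calcium- and magnesium-free PBS for 5–10 minutes at 37 °C. Add a viability dye compatible with APC, such as DAPI, just before acquisition, and gate on live singlets.

To confirm, compare scraped and gently detached cells. The bright population should be DAPI-positive and largely disappear with gentle harvesting. If it persists among live cells, spin the antibody to remove aggregates and add an Fc block. I would repeat both affected runs, because scatter gating alone will not reliably exclude damaged cells.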